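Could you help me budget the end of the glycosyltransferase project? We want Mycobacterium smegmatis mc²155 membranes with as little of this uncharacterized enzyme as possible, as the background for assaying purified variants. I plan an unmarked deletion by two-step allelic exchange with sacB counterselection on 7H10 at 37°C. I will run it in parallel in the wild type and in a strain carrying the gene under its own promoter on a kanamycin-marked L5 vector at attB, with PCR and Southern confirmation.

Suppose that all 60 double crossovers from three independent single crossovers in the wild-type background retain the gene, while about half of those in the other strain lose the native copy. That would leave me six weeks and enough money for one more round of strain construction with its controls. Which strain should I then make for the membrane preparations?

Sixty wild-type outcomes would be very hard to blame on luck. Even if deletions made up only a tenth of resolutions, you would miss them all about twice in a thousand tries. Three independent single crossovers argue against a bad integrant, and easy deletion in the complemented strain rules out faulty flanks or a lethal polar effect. But does failing to recover a mutant mean that it cannot grow? A new deletion must arise among wild-type siblings, compete with them and then survive sucrose counterselection. Losing a glycosyltransferase could hinder those steps while still allowing ordinary growth. Settling for depletion would therefore risk leaving residual enzyme in your assays when you could have had none.

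You can test viability directly in the confirmed deletion strain whose only copy sits at attB, because an incoming L5 vector can replace the resident one without sucrose. I would make the null by transforming it with an empty hygromycin-marked L5 vector, alongside an equal amount of the same vector carrying the gene. Select on hygromycin alone, screen for kanamycin sensitivity, and confirm by PCR and Southern blot that no intact copy remains. That should fit within six weeks.

If both vectors swap in about equally well, use the null for your membranes. If only the gene-carrying vector does, you would then have good grounds to call the gene essential and seek funds for depletion.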